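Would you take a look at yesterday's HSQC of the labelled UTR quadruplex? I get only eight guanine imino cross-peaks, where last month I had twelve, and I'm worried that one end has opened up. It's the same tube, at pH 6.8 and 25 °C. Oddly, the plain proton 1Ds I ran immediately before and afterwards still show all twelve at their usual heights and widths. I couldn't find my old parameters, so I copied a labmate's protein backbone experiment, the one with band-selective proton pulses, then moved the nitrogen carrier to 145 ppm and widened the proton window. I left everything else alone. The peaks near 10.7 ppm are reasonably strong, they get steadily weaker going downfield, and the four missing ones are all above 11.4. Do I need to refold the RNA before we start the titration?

You don't need to refold it. Twelve normal iminos immediately before and after the HSQC show that the quadruplex is intact. Almost certainly, the selective proton pulses are still centred on protein amides, typically near 8 to 8.5 ppm with a bandwidth of 4 to 5 ppm. Your iminos lie on the edge of that profile, which explains the steady fading downfield. Widening the spectral window doesn't change what the pulses excite.

I'd make these changes in a copy of the experiment:

- Centre all the band-selective proton pulses near 11.3 ppm, keeping a bandwidth of about 4 ppm. Depending on the sequence, this is set by a constant or by individual shape offsets, so read the pulse program comments. Leave the proton carrier and any water-selective pulses on water.

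- If you change the bandwidth, make sure that pulse lengths and powers are recalculated. Calibrate the proton 90° pulse on your own sample either way.

- Keep nitrogen at 145 ppm, where a width of 15 to 20 ppm is ample for the guanine iminos. The protein transfer delays are fine because the imino coupling is also about 90 Hz.

- Check that the acquisition time and recycle delay remain within the probe's decoupling limits, particularly if this is a fast-pulsing BEST or SOFAST experiment.

Before running the full 2D, compare the first increment with the old and new offsets. The downfield signals should return within a few minutes of averaging, and those near 10.7 ppm will probably strengthen too. If they don't, look for a shaped pulse that kept its old offset, or use a standard hard-pulse HSQC with WATERGATE and water flip-back. If last month's raw data are still on the spectrometer or its backup, your old parameters are stored with them.

Once all twelve are back, save the parameter set and record a fresh spectrum as the titration's zero point, keeping those settings throughout.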